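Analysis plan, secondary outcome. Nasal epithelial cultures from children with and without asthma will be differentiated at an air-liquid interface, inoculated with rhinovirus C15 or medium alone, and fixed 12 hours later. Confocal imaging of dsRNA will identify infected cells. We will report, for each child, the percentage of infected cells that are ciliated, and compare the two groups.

Nuclear FOXJ1 will define ciliated identity, with thresholds set on each child's mock cultures. By 12 hours, infected ciliated cells can lose apical acetylated α-tubulin yet retain FOXJ1, so counting visible cilia would misclassify them. We will divide FOXJ1-positive infected cells, plus flagged FOXJ1-negative ones with unmistakable tufts, by all scorable infected cells. Tubulin will be recorded separately as apical, dispersed or absent. Because evidence is limited and varies between laboratories, we will check that tufted infected cells keep FOXJ1 and that tuftless FOXJ1-positive cells are more frequent with infection.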